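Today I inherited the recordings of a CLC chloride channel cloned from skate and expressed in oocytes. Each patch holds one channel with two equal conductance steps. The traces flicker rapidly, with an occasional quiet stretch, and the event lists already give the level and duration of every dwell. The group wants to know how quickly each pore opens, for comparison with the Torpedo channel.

My instinct is to cut the quiet stretches, but that could leave brief slow-gate closures behind. Even inactivation-suppressed CLC-0 Y512A has them, some under 200 ms, blending into the fast closures. Here they would inflate closed time and make opening look too slow.

I'll plot cumulative zero-current dwells semilogarithmically, fit the initial straight portion for τ₀, and remove events beyond about 5τ₀, including their time and their entry and exit transitions. I can't borrow CLC-0's 50 ms for skate, so I'll measure τ₀ and check that the rate holds steady for cutoffs from 4τ₀ to 10τ₀.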